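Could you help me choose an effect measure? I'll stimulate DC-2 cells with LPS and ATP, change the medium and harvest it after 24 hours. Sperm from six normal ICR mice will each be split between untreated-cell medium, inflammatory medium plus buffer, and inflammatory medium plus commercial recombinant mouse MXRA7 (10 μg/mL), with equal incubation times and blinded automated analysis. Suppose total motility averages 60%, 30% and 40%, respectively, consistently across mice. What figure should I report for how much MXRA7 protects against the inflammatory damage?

The usual percentage-rescue calculation suits a system with a stable healthy baseline, a clear injury and a treatment that does little on its own. Your paired samples and equal incubation times account for the natural decline in sperm motility, and 60% against 30% gives a clear injury. The remaining assumption concerns the protein.

Sperm are sensitive to preservatives, detergents and endotoxin, so the preparation could depress motility and hide some protection. However, the buffer arm covers formulation ingredients if it matches the supplier's recipe, and a typical endotoxin limit of 1 EU/μg implies at most roughly 1 ng/mL, which is unlikely to matter much. A five-point toxic cost would turn one-third recovery into an underlying half, but nothing here suggests such a cost, and the net benefit would still be what you measured.

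Conversely, MXRA7 might stimulate sperm regardless of inflammation. That would change the explanation for the improvement without changing its size. You would need untreated-cell medium plus MXRA7 to claim that it specifically counteracts inflammatory injury.

Report an increase in total motility of 10 percentage points over inflammatory medium plus buffer, with a 95% confidence interval from the six paired differences. Alongside it, say that this recovers about 33% of the motility deficit, calculated as (40 − 30)/(60 − 30), leaving motility 20 points below control. Describe it as partial net protection at 10 μg/mL, and state the denominator, because the relative increase over the inflammatory arm also happens to be 33%.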